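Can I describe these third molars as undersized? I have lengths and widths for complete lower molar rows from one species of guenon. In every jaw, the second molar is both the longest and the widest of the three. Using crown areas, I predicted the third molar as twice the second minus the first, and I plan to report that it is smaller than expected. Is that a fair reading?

Yes. Length and area sometimes point in opposite directions, for instance when the second molar is shorter but wider than the first, and then each needs its own verdict.

Your second molar, however, leads in both dimensions. By either measure, M2 exceeds M1, so the prediction 2M2 − M1 exceeds M2, while the actual third molar is below M2. Switching measures cannot change that sign.

Keep your area analysis. Give the mean of (M3 − 2M2 + M1)/M1 with a 95% bootstrap interval as the shortfall in area, and call the tooth smaller than predicted.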